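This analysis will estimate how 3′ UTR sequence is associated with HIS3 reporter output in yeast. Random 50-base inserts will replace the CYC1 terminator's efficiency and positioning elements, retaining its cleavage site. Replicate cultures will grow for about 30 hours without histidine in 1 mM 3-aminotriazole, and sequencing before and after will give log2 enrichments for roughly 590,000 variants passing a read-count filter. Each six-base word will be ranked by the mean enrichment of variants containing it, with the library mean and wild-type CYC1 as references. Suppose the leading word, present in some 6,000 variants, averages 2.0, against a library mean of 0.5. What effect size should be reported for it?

Let's trace one insert. It affects 3′ processing and RNA stability, which set His3 levels, which set growth in 3-aminotriazole, which becomes a read ratio. Poorly processed transcripts are lost along the way, as we intend. Growth can saturate, though, and sequencing gives relative abundance, so our number measures competitive enrichment and cannot be read as a protein fold change. The filter leaves sparse variants behind, so the estimate describes those retained.

We then pool by word. Could six bases be the wrong window? A shorter motif would appear across several words, and a longer one as overlapping fragments. That could change which motif we call strongest, but not this word's measured average. Picking the winner from 4,096 words also adds little bias: with a rough spread of one to two log2 units, 6,000 variants give a standard error of about 0.01 to 0.03, tiny beside 1.5. Carriers are only 1% of the library, so removing them barely moves the baseline.

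We should report 1.5 log2 units above the library mean, or about 2.8-fold greater geometric mean enrichment, as the association for variants containing this word under this selection. Wild-type CYC1 serves as a separate benchmark.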